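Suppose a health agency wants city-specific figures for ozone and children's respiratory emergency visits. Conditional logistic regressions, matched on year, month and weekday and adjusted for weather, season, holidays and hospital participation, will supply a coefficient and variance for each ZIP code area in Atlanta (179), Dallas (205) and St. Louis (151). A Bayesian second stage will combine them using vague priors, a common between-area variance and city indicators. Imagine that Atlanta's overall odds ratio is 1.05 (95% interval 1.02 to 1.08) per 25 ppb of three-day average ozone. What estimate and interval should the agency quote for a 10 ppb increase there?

I need to know both that Atlanta's figure is a sound starting point and that it can be rescaled. My first thought is that the three cities share one between-area variance, which might distort Atlanta's result if its areas are much more or less heterogeneous than the others. But the city indicators, with vague priors, give Atlanta its own mean, so it isn't pulled towards Dallas or St. Louis. The shared variance only affects how Atlanta's areas are weighted and how wide the interval is. To matter, it would have to be wrong by an amount comparable to the sampling variances of the area coefficients. For a small ozone effect estimated within single ZIP areas, sampling variance is likely to be much larger than the true heterogeneity, so I would expect little change in a mean over 179 areas.

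Then I wonder about the shape of the response. Strong curvature would make the effect of 10 ppb depend on the starting concentration. However, each regression supplies one ozone coefficient on the log-odds scale, so 25 ppb is simply a reporting unit. Expressing the same slope over a smaller increment, within the observed range, adds no new assumption.

That leaves the arithmetic. I multiply the log odds ratio by 10/25, which is the same as raising the odds ratio to the power 0.4. The log of 1.05 is 0.0488, which becomes 0.0195 and gives 1.020. Because the transformation is monotonic, the interval limits convert in the same way, with 1.02 becoming 1.008 and 1.08 becoming 1.031.

I would have the agency quote an odds ratio for Atlanta of 1.02 (95% credible interval 1.01 to 1.03) per 10 ppb increase in three-day average ozone, or about 2% higher odds of a respiratory emergency visit.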